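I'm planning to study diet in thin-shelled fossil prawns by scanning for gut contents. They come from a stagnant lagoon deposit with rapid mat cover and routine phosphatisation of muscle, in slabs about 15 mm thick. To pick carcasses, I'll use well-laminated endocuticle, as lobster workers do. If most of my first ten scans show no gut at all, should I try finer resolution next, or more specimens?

Best answer: Before paying for either, consider how specimens reach the scanner. Your filter was developed on animals with a very different shell. When a relationship is carried to a new class, its predictions stay biased toward the old one. Microscopists who apply other dyes' steep dependence of bleaching on laser power to the stain DAPI, for example, can overestimate its fading, though why it differs is unknown.

Your filter assumes that prawn moults lose their inner layers as lobster moults do. In fact they can retain them, down to the fine laminae. Only a few specimens underpin this, and reduced resorption is just a proposed reason, but you could be scanning cast skins and blaming the instrument, or deciding that the animals weren't feeding.

Lamination doesn't make a prawn even a probable carcass, so reselect by muscle, preferably before the first scan. Inspect whole bodies in visible light and 365 nm ultraviolet. Glow alone won't do, since cuticle luminesces too. Where a body looks empty, take several spectra through a 410 nm long-pass filter and compare their peak-normalised shapes with known muscle and cuticle from your deposit. Put aside well-exposed, muscle-free bodies as moults, particularly articulated ones lacking the carapace, and spend your scans on those with muscle.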